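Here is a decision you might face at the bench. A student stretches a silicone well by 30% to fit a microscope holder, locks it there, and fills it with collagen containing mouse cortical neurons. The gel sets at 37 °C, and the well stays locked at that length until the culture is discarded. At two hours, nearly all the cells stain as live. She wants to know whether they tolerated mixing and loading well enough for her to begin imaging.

She should accept the stain as a measure of initial survival and start imaging. You would distrust such an early result if a stretched mould had been released after its collagen set. That compresses the finished gel, and neurons that look alive at two hours can be mostly dead by day 3. In that procedure, you release at about five minutes, while the collagen is partly liquid. But her well stays at one length from loading onward, so her gel is never compressed. Routine checks of culture health will do.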